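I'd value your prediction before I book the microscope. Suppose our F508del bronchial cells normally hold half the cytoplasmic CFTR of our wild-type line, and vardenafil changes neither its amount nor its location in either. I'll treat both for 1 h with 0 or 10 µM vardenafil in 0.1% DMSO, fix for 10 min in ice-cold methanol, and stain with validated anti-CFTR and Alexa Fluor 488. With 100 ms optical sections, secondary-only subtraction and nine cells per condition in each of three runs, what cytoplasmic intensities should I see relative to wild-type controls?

With a validated antibody, identical acquisition settings and an unsaturated detector, background-subtracted fluorescence should be roughly proportional to the CFTR in the cytoplasmic region you measure. Methanol both fixes and permeabilises the cells, so that pool is accessible. Half as much protein should give about half the signal, and if vardenafil changes neither amount nor location, it has nothing to shift.

Could the DMSO move the baseline? An hour at 0.1% is a mild exposure, far below the percent-level concentrations and longer treatments at which it acts as a chemical chaperone. It is also present in both your 0 and 10 µM wells, so any small effect is shared within each drug comparison. To distort the comparison between lines, it would have to change CFTR substantially more in one than the other within that hour, which is implausible at this dose. It is washed away before the fluorophore is added, too.

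Individual cells will scatter, so average the nine cells per condition, normalise to that run's wild-type vehicle mean, and treat the three runs as your replicates.

With wild-type vehicle controls set to 100%, you should see about 100% in wild-type cells given vardenafil, about 50% in F508del vehicle controls and about 50% in F508del cells given vardenafil. That is a roughly twofold difference between the lines, with no drug effect in either beyond sampling noise.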